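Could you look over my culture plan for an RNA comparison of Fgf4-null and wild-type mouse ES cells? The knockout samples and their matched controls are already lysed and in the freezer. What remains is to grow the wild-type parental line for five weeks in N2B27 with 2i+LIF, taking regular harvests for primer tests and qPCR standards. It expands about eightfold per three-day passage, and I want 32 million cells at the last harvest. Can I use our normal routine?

Yes, your normal routine fits this job. The time to change it would be when you maintain live Fgf4-null cells for weeks in serum-free 2i+LIF. They can slow severely despite the MEK inhibitor, so they are kept with 10% fetal bovine serum until at least a day before use. The only line you are growing is the parental one, which makes its own FGF4.

1. Continue in serum-free N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF.

2. Passage every three days at about 1:8, and use the surplus for your primer tests.

3. At each split, divide cells harvested by cells seeded to confirm the fold expansion.

4. Begin the last expansion six days before you need it. Two eightfold passages give a 64-fold increase, so 32 million cells require at least 500,000 at the start. Seed about 600,000 to cover losses.

5. Replate all the cells at the intervening passage, using enough dishes to keep your usual density, and then harvest as you normally would.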